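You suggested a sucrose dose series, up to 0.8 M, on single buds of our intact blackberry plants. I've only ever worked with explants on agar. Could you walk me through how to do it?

I'd feed every dose through a cut leaf stalk, since sucrose from about 0.3 M can crystallize along cotton wicks, even covered ones. Check uptake in blackberry first with dyed 0.8 M sucrose on spare canes.

1. Choose dormant buds at matching nodes, one per plant, about eight per treatment.
2. Filter sterilize 0.8 M sucrose (27.4 g made up to 100 mL) and dilute to 0.4, 0.2 and 0.1 M. Include water and matching mannitol controls for osmotic effects.
3. On the bud's own leaf, keep the two basal leaflets and cut off the rest, leaving the central stalk (rachis) long.
4. Immediately immerse its tip in a filled 2 mL tube taped alongside, and seal with Parafilm.
5. Swap tubes daily, weighing them because stronger solutions enter more slowly. Keep the tip submerged.
6. Trim off 0.5 cm after a week, sooner if uptake stalls, to renew the absorbing surface.
7. Measure buds every two days for three weeks.

If stalks stay clogged, apply 10 µL to the bud daily with 0.02% Tween 20, though penetration is less certain.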